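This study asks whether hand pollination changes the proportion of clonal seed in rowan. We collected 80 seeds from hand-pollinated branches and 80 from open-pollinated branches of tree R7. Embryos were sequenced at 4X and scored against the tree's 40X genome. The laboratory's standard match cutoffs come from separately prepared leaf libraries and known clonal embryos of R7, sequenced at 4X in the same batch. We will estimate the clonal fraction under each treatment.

At low coverage, even identical DNA mismatches its deep reference, and the amount can depend on genotype. This causes trouble when cutoffs are transferred to a mother with higher background error, whose clones then appear outcrossed. Here every seed comes from R7, and the cutoffs were measured on R7 at the same depth and in the same batch. We will therefore apply them as they stand.

We will calculate percentage match at maternal homozygous and heterozygous sites, requiring at least 50 of each. Embryos meeting both cutoffs will count as probable clones, recognising that a selfed unreduced egg could also qualify. A low heterozygous score alone will suggest selfing, and two low scores will suggest outcrossing. A low homozygous score alone will suggest an outcrossed unreduced egg or a closely similar father.

We will compare clonal fractions by binomial regression, accounting for branch. The report will note that each cutoff excludes about 5% of true clones by design. If one treatment yields only outcrossed embryos, we will accept that reading.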